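Microcalorimetry can test whether an additive harms bacteria by following their heat output. The initial growth rate alone may miss the harm, because later phases differ in sensitivity and opposing changes can cancel within one rate. Any single number spanning unlike parts carries this risk.

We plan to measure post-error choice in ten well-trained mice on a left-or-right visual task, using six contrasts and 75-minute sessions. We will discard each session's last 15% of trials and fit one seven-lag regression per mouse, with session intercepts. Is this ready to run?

One fit will cover stretches of potentially different behaviour, whose opposing contributions subtract.

- Metabolic phases correspond to engaged and disengaged periods.
- The cancelling changes correspond to engaged switching and disengaged repetition of one side.
- The single rate corresponds to the pooled error weight.

Because experts otherwise err rarely, repetition can win outright and reverse the sign. Also, bacterial phases come in order, whereas mice can disengage and recover mid-session, escaping both trimming and intercepts.

Revise the plan so that a latent-state model (GLM-HMM) is the primary analysis. Choose among one to four states by held-out likelihood, assign trials above 0.8 posterior probability, and refit engaged and disengaged trials separately. Then confirm that engaged trials lack both marks of contamination: positive error weights that hardly decay, and repetition that increases over successive errors.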